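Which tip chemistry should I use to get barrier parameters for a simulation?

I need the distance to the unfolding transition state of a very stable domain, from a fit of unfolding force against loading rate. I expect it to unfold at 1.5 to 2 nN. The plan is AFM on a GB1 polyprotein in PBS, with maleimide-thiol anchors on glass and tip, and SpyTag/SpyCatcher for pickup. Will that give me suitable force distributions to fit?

Use Fgβ/SdrG for pickup instead. This strong reversible handle exceeds 2 nN, whereas bench experience on these anchors is that covalent SpyTag/SpyCatcher pickup reaches a lower maximum force. The proteins also differ between those setups, so the pickup bond itself may not be responsible.

Tethers that detach early hide your domain's strongest unfolding events. That pulls the observed distributions downward and can distort your fitted distance. Put Fgβ on the polyprotein and SdrG on the tip, and use a pilot run to choose loading rates at which unfolding comes before detachment.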